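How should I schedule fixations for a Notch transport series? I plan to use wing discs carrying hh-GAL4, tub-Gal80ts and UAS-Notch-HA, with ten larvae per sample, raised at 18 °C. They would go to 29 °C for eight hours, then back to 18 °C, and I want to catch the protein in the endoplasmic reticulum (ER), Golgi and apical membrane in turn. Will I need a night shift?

Best answer: Probably not, once you reconsider those eight hours. Your timetable treats the end of induction as the moment when protein first becomes available to follow. But a population can contain detectable cells long before it looks convincingly switched on, probably because repression gives way sooner in some cells than in others. Whatever those cells make starts travelling while you wait.

With your flies, the earliest Notch would be at least six hours old at your supposed time zero, with younger protein following behind it. You would find several compartments labelled together and lose the order, however closely you spaced the fixations.

A two-hour release from Gal80ts already gives scattered, individually resolvable posterior cells, whose Notch is in ER puncta surrounding the nucleus. Start your clock there. Warm the larvae at 09:00, fix the first group at 11:00, and move the others to 18 °C. Fix again at 12:00 for Golgi, at 13:00 for apical membrane, and at 15:00 if you also want endosomes. Confirm the first two locations with Calnexin and Golgin84. Before committing all the larvae, search one batch at high magnification through the whole cell height, shortening the pulse if labelled cells touch and extending it if you find none.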